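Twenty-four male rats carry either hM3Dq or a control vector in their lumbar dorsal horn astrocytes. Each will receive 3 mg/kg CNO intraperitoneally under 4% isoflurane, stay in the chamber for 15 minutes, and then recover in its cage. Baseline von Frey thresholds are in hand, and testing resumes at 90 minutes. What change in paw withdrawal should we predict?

A withdrawal threshold partly reflects the strength of nociceptive synapses, so start with what sets that strength. Astrocyte Gq activation accompanied by Aβ input from touch and movement potentiates these synapses, whereas activation alone depresses them. The first minutes appear to decide which occurs.

A rat lying anesthetized receives little such input. It therefore misses the potentiation, and waking before the test does not supply it. Predict thresholds near baseline at 90 minutes and on later days. Synaptic depression alone does not justify predicting analgesia.

It follows that testing for hypersensitivity requires habituated rats injected awake and released immediately. Run both vectors under both dosing conditions, testing at 1.5, 4.5, 24 and 48 hours. With Δ as each rat's threshold minus its baseline, calculate:

Effect = mean Δ(hM3Dq) − mean Δ(control).

Expect a negative value after awake dosing, fading over about two days, and roughly zero after anesthetized dosing.

The sensory explanation rests mainly on recordings. Comparing these groups checks the prediction, but cannot separate missing input from the anesthetic's own action.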